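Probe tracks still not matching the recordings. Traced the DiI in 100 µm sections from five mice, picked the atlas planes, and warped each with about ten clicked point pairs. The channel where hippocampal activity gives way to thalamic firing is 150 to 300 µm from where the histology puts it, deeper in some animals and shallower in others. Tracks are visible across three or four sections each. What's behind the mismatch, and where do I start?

The likeliest cause is uncertainty in converting the track into channel depths. The DiI tip is hard to locate in 100 µm sections, and shrinkage varies between brains, so errors of this size in both directions are common. A single wrong tip offset would shift every animal the same way.

Start by keeping the histological trajectory and anchoring depth to the electrophysiology. Use three or four features, such as the brain surface, the quiet white matter, the CA1 ripple peak and the onset of thalamic firing, and interpolate between them. The IBL alignment tool is designed for this. To test it, leave out the thalamic boundary and see whether the other anchors predict it within about 100 µm.

A constant offset within a mouse points to the tip, while an error that grows with depth points to scaling. If neither fits, check the atlas planes, because choosing them independently can distort a track spanning several sections. Use one cutting angle per brain, enforce the known section spacing, and confirm that the track is nearly straight.

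If only the local outlines are wrong, add warp points along the dentate gyrus and dorsal thalamus, where tissue often separates during mounting. Where disagreement remains, assign channels by physiology and exclude units within about 100 µm of the boundary.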